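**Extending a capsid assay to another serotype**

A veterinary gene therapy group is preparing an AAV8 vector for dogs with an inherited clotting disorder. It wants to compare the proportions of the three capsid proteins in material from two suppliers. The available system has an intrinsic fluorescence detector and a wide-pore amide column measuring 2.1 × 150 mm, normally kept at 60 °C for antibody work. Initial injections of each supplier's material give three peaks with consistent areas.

Choose the column temperature before comparing suppliers. Amide columns retain proteins partly through partitioning into a water-rich layer, a process thought to release heat, so warming weakens retention. With AAV2, operation at 60 °C can blend VP1 into VP2 enough to halve their apparent ratio and invert their order of abundance, even when the trace has three repeatable peaks. Running near 25 °C largely separates them. That guidance rests on little evidence, and the best setting for AAV8 must be checked directly.

Begin at 25 °C with 0.1% difluoroacetic acid in both water and acetonitrile. After loading at 85% acetonitrile, try a 21-minute gradient from 64.5% to 58.5% at 0.1 mL/min. Proteins emerge later from a cool column, and this serotype may need a different gradient window. The expected order is VP3, VP1 and then VP2, which should be confirmed by mass. Measure any small peak between VP3 and VP1 separately, as it is likely to be modified VP3.

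Next, run that same sample at 45 and 60 °C. The sign of overlap is an exchange of area between VP1 and VP2 with little change in their total. Select the temperature giving the best resolution of this pair, confirm acceptable recovery and carryover, and use it for both suppliers.

Only then calculate copies per capsid as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A the peak area and W the tryptophan count of the AAV8 protein. This adjusts approximately for brightness and does nothing for poor separation.

For an independent estimate, deconvolute intact mass spectra, add the extracted ion areas of all forms of each protein, and scale the totals to 60. Without such a check, an unresolved VP1/VP2 pair must be reported as one quantity. Treat results from either detector as comparative, since neither establishes absolute composition, and do not assume that the chosen temperature suits a reversed-phase column.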